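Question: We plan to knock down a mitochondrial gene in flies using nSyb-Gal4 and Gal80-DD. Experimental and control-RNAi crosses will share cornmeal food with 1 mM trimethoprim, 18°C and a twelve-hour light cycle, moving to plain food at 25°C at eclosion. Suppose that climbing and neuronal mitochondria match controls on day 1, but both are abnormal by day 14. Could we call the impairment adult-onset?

Best answer: Most readers will ask whether the antibiotic harms the flies, but your controls eat it too, so that alone cannot explain the difference.

The subtler issue is that your timing depends on a repressor. Repression usually leaves some activity, and if enough remains to injure a growing animal, an old injury can pass for a new one. That happens with this driver when flies are reared on trimethoprim at 25°C: RNAi gets through, and adults can emerge already impaired.

Yours, however, will develop at 18°C, where the drug and the cold together strongly reduce Gal4 activity. Your supposed result also includes the right evidence, since both behaviour and the knockdown's own cellular phenotype start out normal. So yes, run it as planned, and report an impairment that appears in adulthood, following strongly reduced developmental knockdown.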